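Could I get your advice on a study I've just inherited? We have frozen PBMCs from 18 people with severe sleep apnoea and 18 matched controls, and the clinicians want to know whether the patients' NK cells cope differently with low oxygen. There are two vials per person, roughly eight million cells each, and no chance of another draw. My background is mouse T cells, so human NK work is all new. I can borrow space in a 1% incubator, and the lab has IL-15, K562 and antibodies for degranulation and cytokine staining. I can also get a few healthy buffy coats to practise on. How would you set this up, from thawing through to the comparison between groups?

I'd split each person's whole PBMCs between 1% oxygen and air for three days, challenge with K562, and compare the size of the oxygen effect between groups. Longer culture or NK enrichment can hide the suppression in these stains. Use one vial each, keeping the second for failures or follow-up.

Rehearse on frozen buffy coat PBMCs from three donors, at the real cell numbers. Titrate antibodies, compare one and three days of exposure, and try 1 and 5 ng/mL IL-15. Choose the lowest dose that keeps NK cells healthy and conditions giving partial suppression, so patients can differ in either direction. Freeze plenty of one donor as a reference for every run.

Thaw quickly into warm RPMI with 10% FBS and DNase, wash, and rest overnight with IL-15, since freshly thawed NK cells respond poorly. Expect four to six million cells. Run a small baseline stain, then label the rest with a division dye and split at 2 million/mL, with equal medium depths and one serum lot.

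For each arm, set up one unstimulated and two K562 wells, each with 300,000 to 400,000 PBMCs, using five PBMCs per target. Add anti-CD107a at the start and monensin plus brefeldin A after one hour, stopping at five hours. Use pre-equilibrated medium and return plates promptly to their own incubator. Stain for viability, CD3, CD56, CD16, IFN-γ and TNF. Gate live CD3-negative, CD56-positive cells, because CD16 is shed on activation, and aim for at least 2,000. Add a PMA/ionomycin well if cells allow, and sacrifice duplicates first if they don't.

Run three matched pairs per batch, blinded, with exclusion rules set beforehand, such as viability below 70%. Make background-subtracted CD107a the primary outcome and test the group-by-oxygen interaction in a mixed model accounting for donor and matched pair. Report both arms and live NK recovery too, since survival may be what differs. Check any cytokine difference at equal division counts, because NK cells divide mainly in air and lose output as they do, so different proliferation could mimic different oxygen sensitivity. Eighteen per group will only detect fairly large differences.

Before thawing, ask about CPAP use, BMI, smoking and storage time, and remember that your assay models sustained hypoxia, whereas apnoea is intermittent.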